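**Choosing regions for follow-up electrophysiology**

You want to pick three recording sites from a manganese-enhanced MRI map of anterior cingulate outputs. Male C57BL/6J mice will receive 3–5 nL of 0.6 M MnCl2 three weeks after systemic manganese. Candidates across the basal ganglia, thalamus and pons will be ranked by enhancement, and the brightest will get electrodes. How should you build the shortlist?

Rank candidates at both 6 h and 24 h, with reference scans before injection and at 30 min. Divide each region's aligned, normalized intensity by its 30 min value. The thalamic reticular nucleus and locus coeruleus enhance early and fade while other regions keep gaining, so a next-day ranking could wrongly discard them. Why they fade is unsettled. Early signal beside the fourth ventricle may be leakage into cerebrospinal fluid, so brightness there does not prove axonal input. Shortlist from both rankings, and check the ventricle and its lining before committing electrodes nearby.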